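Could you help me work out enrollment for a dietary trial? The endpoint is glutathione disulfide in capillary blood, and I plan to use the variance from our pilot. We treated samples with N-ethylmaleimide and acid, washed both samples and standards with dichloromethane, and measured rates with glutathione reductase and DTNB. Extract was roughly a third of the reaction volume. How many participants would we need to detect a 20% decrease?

Improve the assay before using that variance. Dichloromethane washing roughly halves the reductase rate. Your matched standards cancel the bias, but weaker signals may inflate the scatter, and therefore your enrollment. Chloroform and ethyl acetate suppress the enzyme further.

Repeat the pilot, washing each acid supernatant and standard three times with five volumes of 1-octanol and keeping the bottom phase. Expect about 95% of the uninhibited rate, with no evaporation. Then calculate n ≈ 16(SD/difference)² per arm for 80% power at two-sided 5% significance. If biological variation dominates, the saving will be small.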